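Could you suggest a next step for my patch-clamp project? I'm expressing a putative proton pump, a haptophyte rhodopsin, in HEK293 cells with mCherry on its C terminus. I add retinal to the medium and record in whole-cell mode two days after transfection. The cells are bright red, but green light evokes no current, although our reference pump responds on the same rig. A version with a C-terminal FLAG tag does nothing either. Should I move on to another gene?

Keep this one for now. Both of your versions carry something directly on the C terminus, and even an epitope can eliminate photocurrent. The FLAG result therefore doesn't rule out tag interference. I would proceed as follows.

1. Express the rhodopsin with its native ending, and identify transfected cells using a separate fluorescent plasmid.
2. In parallel, tackle surface delivery, which could leave even that version silent. Join rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten Coccomyxa rhodopsin residues, your protein minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal. Keep that order, so that the trafficking signal separates pump and fluorophore.
3. Patch both alongside your mCherry fusion and reference pump, using the same cell passage and retinal treatment.

Recovery after simply deleting mCherry points to the tag. More membrane fluorescence and more current with the leader point to delivery.

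This design comes from oocyte work on essentially one rhodopsin, so step 3 is your check that it transfers. If nothing responds, assay untagged protein another way before giving up.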